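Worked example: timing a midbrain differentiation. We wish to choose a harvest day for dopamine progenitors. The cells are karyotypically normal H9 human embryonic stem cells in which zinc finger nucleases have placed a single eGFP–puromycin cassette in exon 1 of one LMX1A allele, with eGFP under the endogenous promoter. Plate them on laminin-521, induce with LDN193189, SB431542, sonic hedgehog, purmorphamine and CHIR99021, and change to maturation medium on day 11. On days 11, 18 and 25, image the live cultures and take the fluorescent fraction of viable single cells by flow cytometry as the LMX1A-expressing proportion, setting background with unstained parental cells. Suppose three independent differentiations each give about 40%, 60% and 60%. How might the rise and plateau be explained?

Your induction should produce LMX1A-positive cells: dual SMAD inhibition directs them towards neural fate, while hedgehog and WNT activation specify ventral midbrain. Could the treatments also make them look green? Medium components and cellular autofluorescence contribute background, but washing, viability gating and parental cells differentiated alongside should account for that. Residual inducers would also fade after withdrawal, which fits poorly with a 20-point rise. No puromycin is added, so the cassette is not enriching positive cells.

Dissociation from laminin can preferentially lose fragile young neurons, particularly by day 25. That might shift the fraction modestly, but these cultures should still be rich in progenitors, and your live images would reveal a gross mismatch. Similarly, eGFP persists with a half-life of roughly a day, which blurs timing but is unlikely to manufacture a week-long plateau.

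The likeliest explanation is that cells patterned during induction continue switching on LMX1A and accumulating reporter until about day 18. Specification is then largely complete, with the remaining 40% mostly following other fates. Because LMX1A stays on as progenitors become neurons, maturation can continue without changing the fraction. Day 18 is your sensible harvest among those tested, with FOXA2, OTX2 and EN1 staining to confirm midbrain identity.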